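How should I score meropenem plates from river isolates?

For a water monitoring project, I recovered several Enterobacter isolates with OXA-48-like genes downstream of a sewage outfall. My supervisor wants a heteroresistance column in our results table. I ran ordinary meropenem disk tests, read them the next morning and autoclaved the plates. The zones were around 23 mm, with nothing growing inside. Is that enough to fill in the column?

Not yet. For now, the entry is "undetermined". OXA-48-like producers can show a wide, clean zone the next morning and have colonies in it by 40 hours, because the survivors are slow to become visible. Since your plates are gone, set them up again.

1. Prepare lawns on Mueller–Hinton agar, including one of a susceptible control. Apply a 10 µg meropenem disk and, if you can, another containing 10 µg meropenem with 5 µg avibactam.
2. After 18–20 hours at 37 °C, measure the zones, count any inner colonies and take pictures. These are the only diameters to use for susceptibility categories. No zone means resistant.
3. Put those very plates back and look again at 40 hours in total. This is the step that can change your answer. Use the pictures, because a handful of newcomers is easy to miss.
4. Look at the control after the same 40 hours. A clean zone there is evidence against the drug simply wearing out. Otherwise, redo the batch.
5. Look around the avibactam disk. If colonies are missing there but present around meropenem alone, an avibactam-sensitive enzyme is probably involved. Go by colonies, as the diameter may barely change. This check is no use for metallo-beta-lactamases such as NDM.
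6. Enter "positive" for discrete colonies at either reading, after checking that they are the same species, and say when they appeared. Enter "screen-negative" only for zones that stayed clear to the end.

Give the incubation time in the table and keep carbapenemase status in another column, since the two results need not agree.

Support for 40 hours is limited, and cells rarer than about one in 100,000 can still be missed. Late colonies might also benefit from local breakdown of meropenem. To be sure, run population analysis profiles and compare the colonies' minimum inhibitory concentrations with the original isolate's. Do that promptly, as resistance can fade on drug-free medium.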